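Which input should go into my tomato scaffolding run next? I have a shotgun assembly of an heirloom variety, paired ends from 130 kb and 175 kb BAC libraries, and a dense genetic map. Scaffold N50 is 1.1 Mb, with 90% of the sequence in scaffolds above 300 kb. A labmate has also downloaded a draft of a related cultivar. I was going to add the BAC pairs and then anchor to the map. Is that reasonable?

Yes, go ahead with the BAC pairs.

They cause trouble when scaffolds are several times shorter than the inserts, for example 30 kb against 150 kb. Pairs then pass over neighboring scaffolds, which can form interleaved chains and swell the assembly. In that situation you would first make shorter-range joins, using a close relative's assembly or fosmid ends.

Nearly all your sequence, however, is in scaffolds above 300 kb, longer than either insert. A BAC cannot pass over one of those, so a pair connecting two of them will ordinarily identify real neighbors. You have no need to borrow order from the other cultivar, and doing so could obscure true rearrangements.

Map the ends and retain pairs that place uniquely. Scaffold with the 130 kb library and then the 175 kb library, accepting a join when at least two clones agree on orientation and distance. Anchor the resulting super-scaffolds with your markers. As routine checks, see that the overall length is near the expected genome size and that physical marker order follows the genetic map.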